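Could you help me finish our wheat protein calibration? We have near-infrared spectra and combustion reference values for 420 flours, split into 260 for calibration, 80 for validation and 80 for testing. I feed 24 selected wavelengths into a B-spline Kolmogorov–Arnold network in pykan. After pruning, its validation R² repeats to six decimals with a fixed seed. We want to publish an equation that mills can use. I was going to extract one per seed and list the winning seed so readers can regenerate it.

A quick write-up would promise that the seed regenerates your equation, and it may not. Symbolic conversion chooses a function for every edge, apparently magnifying tiny numerical differences. Identical runs can yield near twins or worthless formulas. One extraction per seed would also confuse this variation with differences between seeds. Here is my plan.

1. Immediately before each extraction, run all 260 calibration flours through the pruned network, since pykan works from whichever activations it last stored. Follow extraction with about 200 steps of joint constant refitting, leaving out the sparsity penalty. Failures can still occur.

2. Cover about ten seeds, archiving each equation as it appears. For the weakest, the intended winner and at least one more, make about six identical runs, both within a session and in new processes. Check that the network repeats each time. Give this step priority, because good behaviour at one seed does not establish it elsewhere.

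3. For the 80 validation flours, tabulate network R², printed-equation R², number of terms and fidelity. With equation predictions e and network predictions n, fidelity is 1 − Σ(e − n)²/Σ(n − mean(n))². It tells you whether poor protein predictions come from faulty copying.

4. Exclude equations below about 0.5 fidelity and tally them as failures. This limit is tentative, and survivors must still predict protein adequately. Evidence on failure rates is thin, so rely on your own tally.

5. Commit to one equation, then open the test set. Publish its actual coefficients, seed and test score. Present median, range and failures within seeds separately from those between seeds.

6. Alongside this, train networks with Chebyshev, power or Gaussian radial edges, choosing by cross-validation. Set the seed before creating weights, map inputs to [−1, 1] with training ranges, and clip and flag anything beyond them. These models are already formulas, possibly longer but likely of similar accuracy. They deserve particular attention here, because individual wavelengths tend to convert less faithfully than latent scores.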